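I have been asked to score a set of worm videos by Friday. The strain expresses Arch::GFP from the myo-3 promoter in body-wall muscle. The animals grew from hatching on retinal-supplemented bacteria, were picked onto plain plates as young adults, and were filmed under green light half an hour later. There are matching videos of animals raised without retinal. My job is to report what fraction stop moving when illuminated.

Does the move to plain plates matter? It would if Arch had only just been induced by heat shock, because free retinal seems to run out in about 6 hours and the protein needs about 12 to become fully effective. But myo-3 is constitutive, so these worms made Arch while eating retinal throughout growth. It was already loaded, and half an hour off supplemented food is no concern. I will score as usual, dividing the number that stop by the number tested and comparing that fraction with the unsupplemented group.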